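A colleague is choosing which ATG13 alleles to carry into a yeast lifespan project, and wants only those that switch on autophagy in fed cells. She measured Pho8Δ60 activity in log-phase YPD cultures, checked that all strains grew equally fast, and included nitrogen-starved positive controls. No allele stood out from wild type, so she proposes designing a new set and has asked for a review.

Pho8Δ60 readings reflect enzyme activated by autophagy and continually diluted by growth. Fast division can therefore hide a useful allele, even at equal growth rates. Starved controls barely divide and cannot expose this loss.

Before redesigning, she should arrest log-phase mutants and wild type with 200 mM hydroxyurea, measuring activity per protein at zero, four and eight hours. She should keep alleles whose signal climbs, provided wild type stays flat and Sch9 remains phosphorylated, showing active TORC1. This approach rests on one hyperactive Atg13 allele, but her present negatives are inconclusive.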